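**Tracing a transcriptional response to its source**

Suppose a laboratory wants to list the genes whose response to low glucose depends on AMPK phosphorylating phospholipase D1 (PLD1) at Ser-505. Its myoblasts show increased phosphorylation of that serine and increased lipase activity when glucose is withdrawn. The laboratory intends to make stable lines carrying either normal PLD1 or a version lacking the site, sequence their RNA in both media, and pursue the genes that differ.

The gene list depends above all on whether the mutant works normally at rest. Alanine is the customary replacement for serine, but at Ser-505 it reportedly eliminates basal lipase activity. Genes that merely need working PLD1 would then appear to need its phosphorylation, and deeper sequencing could not separate the two groups. Proceed as follows.

1. Build S505Q. Glutamine is larger than serine, but it is polar, uncharged and cannot be phosphorylated, and here it preserves basal activity. For an untested site, build both alanine and glutamine versions.

2. Assay unstimulated cells carrying mutant (M), wild type (W) or empty vector (V), with expression matched. Calculate the retained fraction, (M − V)/(W − V). The subtraction stops endogenous enzyme from disguising a dead mutant. If background dominates, silence the endogenous enzyme and use resistant constructs.

3. Before viewing stimulated samples, accept a substitution whose fraction is near one, allowing for replicate variation. Reject any near zero. If none preserves activity, these mutants cannot yield the intended gene list.

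4. Assay the accepted mutant and wild type in both media, reporting absolute activities and fold changes. A normal baseline with a lost rise implicates phosphorylation, provided AMPK is still activated and the mutant's phosphorylation falls.

5. Include catalytically inactive PLD1 in the sequencing to show what complete loss of function does. At rest, the accepted mutant should resemble wild type instead. Add a glutamate version, which may mimic phosphorylation.

The preference for glutamine rests on slender evidence from one site, so check it in step 2, ideally beside S505A. Alanine remains suitable wherever it preserves basal function. The selection rule does not apply where resting activity itself requires phosphorylation of the site, since every non-phosphorylatable residue should then lower it.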